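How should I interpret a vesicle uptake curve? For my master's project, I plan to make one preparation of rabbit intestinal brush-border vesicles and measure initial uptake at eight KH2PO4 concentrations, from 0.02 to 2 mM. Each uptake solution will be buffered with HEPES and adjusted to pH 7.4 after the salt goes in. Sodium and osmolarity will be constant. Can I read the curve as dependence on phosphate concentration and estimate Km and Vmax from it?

Yes, you can. The order in which you make your solutions settles the main concern with this salt.

KH2PO4 supplies acid along with phosphate. That matters when people add it to animal food without adjusting the pH, since their groups then differ in both respects, and a chloride salt control does not make up the acid. Rats on such food can even show higher intestinal uptake, for which the acidity may be responsible. The response varies from lab to lab, so someone running a feeding experiment should check it against pH-matched food in their own animals.

You set the pH after adding the salt, so every point is measured at 7.4, with essentially the same proportions of monobasic and dibasic phosphate. Your vesicles also come from a single preparation, so the animal's diet cannot differ between points.

Stay within the linear part of the time course, subtract the nonsaturable component and fit v = Vmax × [Pi] / (Km + [Pi]). Report the constants as apparent values for total phosphate at pH 7.4.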